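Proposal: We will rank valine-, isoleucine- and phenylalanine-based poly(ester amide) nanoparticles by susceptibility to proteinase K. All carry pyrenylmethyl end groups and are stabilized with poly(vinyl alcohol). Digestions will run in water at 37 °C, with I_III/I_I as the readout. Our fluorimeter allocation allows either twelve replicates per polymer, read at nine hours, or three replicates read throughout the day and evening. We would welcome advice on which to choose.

Review: The first design buys precision by assuming that each signal value corresponds to one extent of reaction. That is unsafe for a reporter that responds to its surroundings, since successive stages of a reaction can push it in opposite directions. A sample far along may then resemble one that has hardly begun.

At nine hours, the phenylalanine polymer will be near its greatest response, while the valine polymer will have passed its own long before. Ranking by size of change could put the slowest first, with persuasively small error bars.

I recommend the second design. The authors should expect intact particles to read about 0.61, a water-like value, and degradation to raise this to 0.67–0.69. The ratio can subsequently ease to about 0.65, perhaps because fragments aggregate.

They should record I(387 nm)/I(376 nm) before digestion and plot the increase over that value, with enzyme-free controls and all readings at one temperature. With 6.5 µg/mL particles and 167 µg/mL enzyme, peaks come at roughly one hour for valine, six for isoleucine and nine to ten for phenylalanine. Readings should therefore be minutes apart initially and continue until the slowest curve levels off. The ranking should rest on time to the peak, which should not be described as complete digestion or converted to percent degraded.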